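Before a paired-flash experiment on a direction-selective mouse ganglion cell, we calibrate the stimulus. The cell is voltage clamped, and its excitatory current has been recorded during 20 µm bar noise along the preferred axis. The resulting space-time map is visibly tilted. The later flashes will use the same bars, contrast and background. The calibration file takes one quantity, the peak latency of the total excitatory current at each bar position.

Use the postsynaptic map already in hand. Separate input maps become necessary when the aim is to explain direction selectivity, because summation hides differences in field size, orientation and surround that may contribute. This file asks only for the timing of the summed current, which the electrode measures directly.

1. Align the current to the measured display onsets, so that monitor lag is not counted as neural delay.
2. Average responses at each bar position in 20 ms bins, using the polarity planned for the flashes, because light and dark responses can differ in timing.
3. Keep positions whose responses clearly exceed baseline fluctuations, since the peak of a noise trace has no meaning.
4. Find the time to peak at each remaining position. The change across positions is the timing gradient seen as tilt.
5. Repeat on each half of the data, and record longer if the estimates disagree, because unstable latencies would misalign the flashes.
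6. Save the latencies and proceed with the experiment. Terminal imaging is not needed for this calibration.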